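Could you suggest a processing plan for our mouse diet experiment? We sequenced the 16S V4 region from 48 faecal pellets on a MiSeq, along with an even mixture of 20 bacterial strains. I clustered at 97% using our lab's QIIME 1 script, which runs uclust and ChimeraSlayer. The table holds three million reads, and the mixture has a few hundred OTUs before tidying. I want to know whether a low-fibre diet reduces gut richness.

Expect to replace uclust, which can leave hundreds of spurious OTUs. Raising an abundance cutoff until your mock shows 20 would spare its abundant strains while deleting rare gut bacteria.

1. Remove PhiX and other non-16S reads before clustering and chimera checking.
2. Drop OTUs with one or two reads overall, then provisionally those below 0.005% of all reads, currently 150.
3. With diets hidden, tabulate each sample's richness at cutoffs on either side. The default is only a convention, so lower it if credible OTUs abundant in a few mice disappear.
4. Confirm all 20 strains, and compare segments of surplus sequences with their references. Mosaics indicate chimeras, while matches to mouse libraries suggest contamination.
5. If the mock stays several-fold too rich, address any contamination and reprocess everything with UPARSE, mothur or a denoiser, which usually leave far fewer artefacts.
6. Estimate leakage from foreign reads in the mock, and treat trace detections cautiously.
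7. Rarefy to equal depth and see whether the diet difference holds across cutoffs. Report richness as relative.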